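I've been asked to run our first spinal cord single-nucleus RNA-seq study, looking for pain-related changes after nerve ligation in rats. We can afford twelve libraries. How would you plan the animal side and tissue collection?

I'd run six ligated and six sham rats at one time point, with one rat per library. Animals are your replicates, and twelve won't stretch convincingly across a time course.

1. Choose day 14 for established pain, day 28 if you need to give shams longer to recover, or day 7 if the microglial response is the priority. Use age-matched young adults, with three of each sex per group, accepting that you won't have power to test sex differences.

2. Randomise surgery, mix groups across cages, and give shams the same nerve exposure. Operate on eight per group to allow for losses, plus a few for practice. Add age-matched naive rats for behaviour and banked tissue.

3. Measure von Frey thresholds blind, twice at baseline and again around day 7 and two days before collection. Set inclusion rules beforehand, such as a threshold below 4 g after ligation and no paw dragging. Avoid testing on collection day, because stimulation induces activity genes.

4. Check your shams. Two weeks after transverse process removal they can be hyperalgesic despite normal thresholds, which might shrink expression differences. This varies between labs, so in the same sessions grade response intensity at forces well above threshold, and compare the change in area under that curve with the naives. Unless you can exclude a meaningful excess, treat shams as surgical controls without assuming they're pain-free.

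5. Collect at a consistent time of day, alternating groups. Under deep anaesthesia, perfuse briefly with ice-cold PBS and remove the cord, aiming to freeze within ten minutes.

6. Take the ipsilateral dorsal quadrant of L4 to L6. These segments lie around vertebrae T13 to L2, so practise tracing the roots, and mark the side before removal. Snap-freeze and store at minus 80, banking the opposite side and ganglia too.

7. Pilot nuclei isolation on spare tissue, using RNase inhibitor and a density gradient or sorting to remove myelin. Pool two rats per library only if yield demands it, and settle that before ordering animals.

8. Balance groups within every isolation and library batch. Aim for 8,000 to 10,000 nuclei each at 25,000 or more reads per nucleus, and compare groups using pseudobulk counts per animal and cell type.

Keep a separate fixed cohort for in situ validation. The comparison identifies injury-related changes, so linking your best hits to pain will take a follow-up intervention.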